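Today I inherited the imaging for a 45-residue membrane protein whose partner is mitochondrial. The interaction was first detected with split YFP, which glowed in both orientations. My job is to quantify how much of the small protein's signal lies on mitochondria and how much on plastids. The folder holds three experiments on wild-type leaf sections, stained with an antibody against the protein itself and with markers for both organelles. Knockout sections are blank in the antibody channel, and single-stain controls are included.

A protein this short makes me ask what was attached to it when the pictures were taken. A YFP fragment can cover a targeting signal, and heavy expression can send protein to additional sites. If I were assigning locations from the interaction assay, I would need both orientations with all markers, tags at either end, and a range of infiltration densities.

These sections, though, are from wild-type plants. The antibody sees untagged protein made at its natural level, and the blank knockout supports its specificity. There is no fragment or overexpression to alter the distribution, so new fusions would add nothing to this measurement.

I will do the ordinary colocalization analysis. I will check the single stains for bleed-through, set background from the knockout, and select about ten regions per experiment. For each organelle, the thresholded Manders coefficient will give the fraction of protein signal overlapping its marker. I will add Pearson coefficients with Costes randomization, summarize by experiment, and describe the result as the distribution of the endogenous protein.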